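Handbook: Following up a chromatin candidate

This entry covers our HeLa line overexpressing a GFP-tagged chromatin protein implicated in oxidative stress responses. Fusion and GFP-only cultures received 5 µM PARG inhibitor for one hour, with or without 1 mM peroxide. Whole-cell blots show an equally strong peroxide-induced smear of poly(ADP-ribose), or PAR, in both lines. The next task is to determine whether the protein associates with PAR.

Use ordinary co-immunoprecipitation. That assay can mislead when the overexpressed protein suppresses PAR formation, as CHD6 does, and capture on biotin-PAR beads is then needed. Here, both lines induce PAR equally well, so the ligand is available.

1. Treat fresh cultures under the same conditions, because these already give ample polymer. Keep the samples without peroxide as a baseline.
2. Lyse in cold buffer containing protease, PARP and PARG inhibitors. These protect the protein and limit PAR synthesis and breakdown in the tube.
3. Save some of each input so that recovery can be compared with the starting material.
4. Immunoprecipitate GFP from equal amounts of extract and wash all samples alike. The GFP-only sample reveals sticking to the tag or resin.
5. Blot inputs and eluates for PAR and GFP. The GFP signal confirms that the bait was recovered.
6. Read PAR enrichment over the GFP-only control as association. Another protein could connect the two, so a claim of direct binding needs purified material.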